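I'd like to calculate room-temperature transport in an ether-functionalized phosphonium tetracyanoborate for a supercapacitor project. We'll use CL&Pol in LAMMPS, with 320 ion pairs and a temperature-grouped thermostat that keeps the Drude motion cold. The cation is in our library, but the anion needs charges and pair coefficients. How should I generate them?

Heat leaking into the Drudes is what usually worries people, and your thermostat is designed to handle it. Less obvious is that you need charges for atoms screened by other atoms. Fitting to the external potential determines these weakly, and inducible dipoles probably feed on the mistakes.

Five of your anion's nine atoms, the boron and carbons, are in that position. If you choose the conventional CHELPG fit, the anions stick together once polarized, even after a decent fixed-charge run. Diffusion comes out about four to seven times too low, and you might reject a useful electrolyte.

What works for this anion is atomic dipole moment corrected Hirshfeld (ADCH) analysis. Load the optimized wavefunction into Multiwfn and take the corrected charges. Average equivalent atoms, ensure an unscaled total of −1, and only then add Drudes. For the pair coefficients, scale the cation–anion well depths, and read the output to confirm that cation–cation and anion–anion terms are untouched. Finally, test both density and diffusion against measurements.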